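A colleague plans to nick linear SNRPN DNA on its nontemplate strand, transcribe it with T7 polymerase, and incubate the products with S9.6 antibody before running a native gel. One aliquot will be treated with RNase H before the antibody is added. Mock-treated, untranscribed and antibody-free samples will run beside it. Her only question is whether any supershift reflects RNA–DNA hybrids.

The plan is sound. RNase H becomes a misleading control on this kind of DNA when the readout depends on the two strands coming back together. Forks and blobs survive it in atomic force micrographs, and combining it with S1 increases cleavage by uncovering the template strand.

Her readout depends on whether the hybrid is there for the antibody to bind. RNase H removes that hybrid and abolishes the supershift even on nicked DNA, whatever shape the DNA takes afterwards. Extra nuclease combinations or a series of delays would add nothing to her answer.

She should draw the treated and mock aliquots from one transcription reaction, incubate them identically, and use equal amounts of DNA and antibody. Comparing each with its antibody-free partner will identify the shift due to S9.6, while the untranscribed sample will reveal any background binding.

She should proceed as written and attribute a transcription-dependent supershift that disappears with RNase H to RNA–DNA hybrids.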